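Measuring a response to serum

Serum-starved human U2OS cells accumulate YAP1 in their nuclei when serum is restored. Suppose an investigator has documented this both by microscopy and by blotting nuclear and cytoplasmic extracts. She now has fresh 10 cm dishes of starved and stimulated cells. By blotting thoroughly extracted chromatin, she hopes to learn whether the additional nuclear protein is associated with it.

Conventional fractionation was the right tool for her first question. The second requires crosslinking, because harsh extraction can dislodge indirectly bound YAP1 and make different samples look alike. The cell-permeable reagent DSP secures protein complexes while cells are still intact. Reduction cleaves it, so withhold DTT until the end.

Rinse away medium, whose amines consume DSP. Incubate in freshly prepared 1 mM DSP in PBS (6 mL, 30 minutes, room temperature). Add 180 µL of 1 M Tris pH 8.0, wait 15 minutes, and rinse three times.

Extract with 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, plus protease inhibitors and RNase. Centrifuge (15,000 × g, 10 minutes, 4°C). Wash five times with PBS, since residual guanidine precipitates SDS. Sonicate the pellet in LDS buffer containing DTT, heat (70°C, 10 minutes), and blot equal cell equivalents.

Actin should be depleted, although insolubility alone does not establish binding. The evidence is largely qualitative and laboratories disagree, so check against uncrosslinked samples and immunofluorescence.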